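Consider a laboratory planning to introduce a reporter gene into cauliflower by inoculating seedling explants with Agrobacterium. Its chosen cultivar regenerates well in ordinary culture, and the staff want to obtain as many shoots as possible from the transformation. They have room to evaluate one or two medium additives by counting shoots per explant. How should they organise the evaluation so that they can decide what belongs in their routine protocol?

An additive should be evaluated at more than one stage, including the germination of the donor seedlings. It is tempting to supply it only with the bacteria or during shoot formation, but that can miss a useful treatment.

Chinese cabbage L68 shows why. When its cotyledonary petioles are inoculated with GV3101 and grown without antibiotic selection, germination on 50 µM tenoxicam gives about 40% more shoots, recovering part of the yield lost to inoculation and co-cultivation. The same dose during co-cultivation or shoot induction gives no gain. The benefit cannot be assumed for cauliflower or under selection, and tenoxicam can fail even in Brassica rapa, the cabbage's own species. For another crop, mistimed dosing is therefore a risk to check by the following procedure.

1. Divide the seed before sowing. Germinate one portion on the additive and another on solvent alone. For tenoxicam, 50 µM for 4–5 days is a starting point. Omit it from these groups' later media.
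2. If later dosing is also of interest, give it to separate groups, each with a solvent control.
3. Inoculate half the explants in each group and mock-inoculate the rest, keeping co-cultivation identical.
4. Count total and transgenic shoots after about 25–30 days of induction, recording the source explant. Several shoots from one explant may represent a single transformation event.
5. Compare each treatment with its control. A gain only with bacteria points to protection from infection, whereas a similar gain without them points to a general effect on regeneration.
6. Tune auxin separately, using inoculated explants. In L68 at 4 mg/L 6-BA, 0.5 mg/L NAA outperforms 0.2 mg/L after inoculation but nearly halves the shoots without it. Do not presume that auxin and additive gains will sum.

Reject a candidate only after trying it at germination, and adopt it when it gives more independent transgenic shoots than solvent alone.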